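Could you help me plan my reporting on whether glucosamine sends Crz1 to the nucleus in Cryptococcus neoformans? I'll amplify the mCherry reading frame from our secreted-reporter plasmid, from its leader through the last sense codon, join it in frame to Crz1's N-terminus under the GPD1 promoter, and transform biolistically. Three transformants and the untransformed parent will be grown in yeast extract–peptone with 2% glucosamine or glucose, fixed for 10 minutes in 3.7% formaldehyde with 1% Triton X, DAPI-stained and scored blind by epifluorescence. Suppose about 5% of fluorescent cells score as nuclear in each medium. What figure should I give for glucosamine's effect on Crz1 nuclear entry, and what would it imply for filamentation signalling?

I'll follow the protein from the PCR product onwards. The template encodes a secreted reporter, so amplifying from its leader carries the signal peptide along with mCherry. That peptide ends up at the extreme N-terminus of the fusion, exactly where it works. It should direct the nascent chain into the endoplasmic reticulum, taking Crz1 with it. There, Crz1 is separated from cytosolic calcineurin and the importins, so its nuclear localisation signal cannot be used. The fusion may be retained, degraded, sent to the vacuole or secreted.

Could enough escape to report faithfully? A small fraction might miss translocation, but most would need to stay cytosolic for this scoring to work. Endogenous Crz1, meanwhile, could respond normally and remain invisible.

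At fixation, Triton could extract some protein, but that is secondary to the misrouting. At scoring, the ER is continuous with the nuclear envelope, so a fluorescent rim around the DAPI signal could pass as nuclear. That, or a little untargeted protein, could readily give 5% in both media. All three transformants would share the fault, and the parent controls only for autofluorescence.

I would give no figure for glucosamine's effect. The apparent difference of zero percentage points comes from a reporter that probably cannot respond, and implies nothing about filamentation signalling. I would rebuild with mCherry's own start codon and no leader, confirm that the fusion complements a crz1 deletion, and check that calcium or heat drives nuclear entry that FK506 blocks. Then I would repeat the sugar comparison.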